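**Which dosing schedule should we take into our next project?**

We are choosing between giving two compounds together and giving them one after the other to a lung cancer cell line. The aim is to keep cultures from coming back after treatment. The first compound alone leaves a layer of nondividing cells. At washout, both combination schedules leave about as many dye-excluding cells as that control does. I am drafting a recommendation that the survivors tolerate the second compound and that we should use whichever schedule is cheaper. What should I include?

**Best answer**

Include regrowth data, because both conclusions depend on them. Dye exclusion shows only that a membrane is intact. Arrested cells can pass that test and never divide again, even after a reversible inhibitor. Your second compound could be preventing most recovery without changing the stain, and schedules that stain alike can recover very differently.

Set up independent cultures for each schedule and dose, plus controls given only the first compound. Record absolute viable counts, wash out the drugs, and inspect weekly until a deadline chosen in advance. Score a culture as recovered when it multiplies and survives passage. For each condition, report regrown cultures divided by cultures followed, with a binomial interval. Three or four cultures will give only a rough rate.

Claim cross-tolerance only if cultures regrow after the combination. Provided the controls recover, favour the schedule with clearly lower recovery, and let cost decide if the rates prove close. Keep negative cultures longer to catch late growth, and write "no regrowth by day 28", for example, rather than "eradicated".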